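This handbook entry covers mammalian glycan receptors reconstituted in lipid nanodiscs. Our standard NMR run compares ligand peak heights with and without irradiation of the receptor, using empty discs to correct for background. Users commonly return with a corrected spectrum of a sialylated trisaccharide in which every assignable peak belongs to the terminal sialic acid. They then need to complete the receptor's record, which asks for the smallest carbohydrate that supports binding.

Test the terminal sugar's methyl glycoside and a linkage isomer beside the parent glycan before completing the record. With nanodiscs, as with soluble proteins, a sugar that gives no saturation transfer difference (STD) signal can still be required. Transfer reaches nonexchangeable protons within about 5 Å of the protein's protons. A galactose held through hydroxyl groups and spectrally crowded positions may therefore go unnoticed, even at its linkage proton.

1. **Assemble all three ligands.** For 3′-sialyllactose, add 2-O-methyl-α-Neu5Ac and 6′-sialyllactose. Removing and repositioning the neighbour tests its importance directly, and the methyl group fixes the α configuration.
2. **Keep conditions identical.** Begin with 25–50 µM receptor, 1–2 mM ligand, 2 s saturation and 285–288 K, with empty-disc controls throughout. Otherwise, sample differences could pass for selectivity.
3. **Quantify resolved peaks only.** Divide the off-resonance intensity minus the on-resonance intensity by the off-resonance intensity. Enter overlapped protons as undetermined, since they may conceal contacts.
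4. **Consider pooling the isomers.** Their Neu5Ac equatorial H3 shifts differ, so the parent can demonstrate receptor activity in the same tube. Rerun a silent isomer separately to exclude competition.
5. **Classify the whole set, because one result is ambiguous.** Enter the terminal sugar as sufficient when everything binds, without assuming equal affinities. Enter the neighbour and linkage as probably required when only the parent binds. A negative for the isomer alone points to a clash, and one for the glycoside alone points to further contacts that accept both linkages.
6. **Obtain independent support.** Use competition, affinities or a structure, because tight ligands that leave slowly can also be silent. A folded mutant with a blocked site should lose site-specific signals.
7. **Record negatives with their concentration.** Weaker binding may remain below detection.

The frequency of such hidden requirements is not established, so check each receptor individually.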